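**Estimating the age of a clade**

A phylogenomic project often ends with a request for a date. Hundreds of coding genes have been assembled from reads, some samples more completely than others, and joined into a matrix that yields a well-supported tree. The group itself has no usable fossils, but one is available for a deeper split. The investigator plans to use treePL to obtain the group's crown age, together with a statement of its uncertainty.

Date several versions of the matrix. Crown age is roughly the calibration age multiplied by the ratio of crown depth to calibrated node depth, and processing can shift that ratio by tens of percent without disturbing the backbone. Bootstrapping misses this because each replicate inherits the same processing.

Prepare at least two alignments, one codon-aware, and apply three sample-completeness thresholds to each, preserving the taxa that define both nodes. Keeping the calibration constant, re-estimate branch lengths, cross-validate smoothing and date replicates for every version. Report the spread as a sensitivity range. Typical shifts are poorly documented, so measure your own.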